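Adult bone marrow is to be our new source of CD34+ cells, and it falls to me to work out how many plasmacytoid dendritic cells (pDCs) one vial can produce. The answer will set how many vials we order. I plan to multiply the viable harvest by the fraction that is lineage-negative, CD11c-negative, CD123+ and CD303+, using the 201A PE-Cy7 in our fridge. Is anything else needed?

The order depends on that fraction, so I have to know that the CD303 is real. When cord blood progenitors are cultured for 16 days, the CD123-intermediate cells stain for CD303 largely nonspecifically unless they are well blocked, and this gate inflates the yield. It is an open question whether marrow cultures do the same, so I will find out on my first harvest. Leaving CD303 out of a control tube won't answer it, as an absent antibody can't bind wrongly.

I need five equal portions of that harvest. One gets nothing, one our standard block, one human IgG, one TruStain FcX, and one both IgG and TruStain. The last matters most, because in cord blood cultures it all but erases the unwanted signal without costing CD123-high cells their staining.

For that tube, the recipe is 2.5 µL of IgG and 2.5 µL of TruStain in a total of 50 µL, for 15 minutes at room temperature. The panel then goes straight in, with no wash. I should titrate the IgG, since preparations vary.

At analysis I will compare CD303 across the five portions one CD123 population at a time. Pooling them would hide which cells are changing.

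If the intermediate cells stay positive, I still can't call them pDCs. I would next try IgG plus True-Stain Monocyte Blocker and look for the CD303 transcript, CLEC4C, in sorted cells.

If they fade and the high cells don't, my first choice is to count just the CD123-high cells that keep CD303. This is a working definition that still awaits validation, and it misses a few TLR9-responsive cells along with what are probably precursors.

In that case I will use the successful block on every marrow harvest, classify the faded cells as CD303-negative, and order vials from the corrected yield.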